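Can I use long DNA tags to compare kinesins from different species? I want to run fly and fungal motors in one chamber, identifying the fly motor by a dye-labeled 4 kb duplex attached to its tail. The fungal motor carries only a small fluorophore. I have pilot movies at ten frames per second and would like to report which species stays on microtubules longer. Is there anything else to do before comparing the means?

Most people would calculate the tag's drag, find it negligible, and compare directly. However, slowly diffusing DNA probably lets a detached motor rebind between frames, merging runs. Kinesin-1 with 3 kb may appear to stay roughly 35-50% longer, enough to fake a species difference. That estimate rests on thin evidence, so measure yours. Label the fly motor in a separate color, fit tagged and untagged runs with the same minimum duration, and bootstrap their ratio. Compare species using untagged motors. Only a tether under tension would expose those detachments, as backward slips.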